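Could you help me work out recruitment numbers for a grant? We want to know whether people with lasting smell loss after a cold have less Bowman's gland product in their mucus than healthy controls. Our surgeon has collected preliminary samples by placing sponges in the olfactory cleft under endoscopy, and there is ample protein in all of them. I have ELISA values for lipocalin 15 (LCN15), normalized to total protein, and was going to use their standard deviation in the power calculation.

Collect a new pilot by small head-down lavage before you calculate anything. Your surgeon's accuracy and your protein yields do not establish that the fluid came from olfactory mucosa. That tissue is scattered deep in the cleft, and sponges probably absorb mainly respiratory secretions. Pooled saline can give around ten times more LCN15 per unit protein. Your present standard deviation may largely describe differences in what the sponges touched.

Here is the plan I would follow.

1. Invite patients and controls of matching ages. Normalized LCN15 can be lower by a third or more in older people who smell normally, which could mimic your effect.
2. Ask each person to kneel with their forehead resting on the floor. Deliver 1 mL of saline, warmed to 37°C, into one nostril and time one minute. Don't substitute a seated rinse or an irrigation bottle.
3. Have them stand while you catch the fluid. Put the tube straight into liquid nitrogen, then into −80°C storage.
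4. Obtain respiratory mucus by leaving a sponge in the nostril for ten minutes.
5. Assay total protein, then run an ELISA dilution series around 2.5 µg/mL of protein. For confirmatory westerns, start near 2 µg per lane.
6. Divide LCN15 by protein in each sample to remove dilution. Divide the lavage ratio by the respiratory ratio to get enrichment. Healthy controls should reach the tens, and if they don't, check posture first. Don't automatically exclude patients with low values, since those could reflect the disease.
7. Take the standard deviation, s, of the log lavage ratios. For 80% power at a two-sided 5% level, you need about 16s²/d² people per group, where d is the log of the smallest fold difference that matters.

The evidence for lavage is slim and concerns LCN15 alone. If you add targets, test lavage and sponge in opposite nostrils and let enrichment decide. Anyone who cannot manage the position can give a sponge sample, but analyze those separately.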